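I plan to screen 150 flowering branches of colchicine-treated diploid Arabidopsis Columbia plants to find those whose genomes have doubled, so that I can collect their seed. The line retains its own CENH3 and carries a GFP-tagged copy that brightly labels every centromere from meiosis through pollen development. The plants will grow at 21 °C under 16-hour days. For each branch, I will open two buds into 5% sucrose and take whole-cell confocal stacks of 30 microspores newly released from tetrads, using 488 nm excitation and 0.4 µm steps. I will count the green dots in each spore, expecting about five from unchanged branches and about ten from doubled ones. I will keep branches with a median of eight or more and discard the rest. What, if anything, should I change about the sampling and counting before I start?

The expected counts are sound. Diploid Columbia has ten chromosomes, so its microspores carry five and those of a tetraploid branch carry about ten. Newly released spores have one nucleus and have not yet divided, while any replicated sister centromeres would normally remain together as one dot.

The tag could in principle disturb segregation or vanish during meiosis. However, native CENH3 is present, and labeling is stated to be bright throughout the relevant stages. Lingering colchicine could produce unreduced spores on a diploid branch, but that is unlikely to affect most spores in buds formed well after a seedling treatment.

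Neighboring centromeres may merge optically, particularly when there are ten. Whole-cell stacks at 0.4 µm should separate most of them, and a cutoff of eight tolerates two missed dots in a typical spore. The median also absorbs occasional aneuploid spores from tetraploid meiosis. Wall autofluorescence lies outside the nucleus, and a brief mount in sucrose or a single laser scan cannot plausibly change chromosome number.

Chimerism matters more, since colchicine can double some cell layers and not others. Yet pollen and egg cells both derive from the subepidermal layer, so microspores report on the lineage that makes the seed. A branch split into sectors could still escape detection with two buds, but this should affect a minority, and more spores from the same buds would not help. Repeated doubling could also pass the cutoff, although counts well above ten would reveal it.

The sampling and counting can therefore go ahead unchanged, with two buds, 30 spores and a median of at least eight. The branches should fall mainly into groups near five and near nine or ten. Confidence is high that this will identify doubled branches, and somewhat lower that every seed on each retained branch will be tetraploid.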